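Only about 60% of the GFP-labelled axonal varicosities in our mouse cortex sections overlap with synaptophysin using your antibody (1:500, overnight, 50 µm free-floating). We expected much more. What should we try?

My first suspect is antibody penetration, since synaptophysin staining often fades in the middle of 50 µm sections while GFP is visible throughout. Plot overlap against depth in your existing stacks. High overlap near both surfaces with a central dip indicates penetration, whereas a steady decline suggests optical loss.

- If penetration is the problem, try 48 to 72 hours at 4 °C with 0.3% Triton X-100, comparing 1:500 and 1:250, followed by overnight secondary. Alternatively, cut 25 to 30 µm sections.
- If staining is weak throughout, fixation may be masking the epitope. Limit postfixation to 2 to 4 hours, or try citrate retrieval (pH 6, 80 °C, 20 to 30 minutes), adding anti-GFP to recover the axons.
- If mainly small boutons are negative, check your threshold and image with a 1.3 to 1.4 NA objective at 0.2 to 0.3 µm steps.
- If negative swellings sit among crisp puncta, some may be mitochondria, transport cargo or fixation beading. Beaded dendrites would point to poor perfusion.

Expect less than 100% even with good staining. If the shortfall persists, co-stain for bassoon or synapsin, as synaptophysin abundance varies between terminals. Rotate one channel by 90 degrees and rescore too, because chance overlap is substantial in cortex.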